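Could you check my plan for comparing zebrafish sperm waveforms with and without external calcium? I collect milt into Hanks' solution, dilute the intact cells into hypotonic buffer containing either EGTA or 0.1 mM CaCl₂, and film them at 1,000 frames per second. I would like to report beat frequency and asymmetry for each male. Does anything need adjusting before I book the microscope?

Once zebrafish sperm are demembranated, the ATP in the bath affects both their speed and how many beat, and too much can stop them in high calcium. Your cells are intact and supply their own ATP, so there is no added ATP to titrate.

Go ahead with ordinary hypotonic activation. Split each male's milt between the two buffers, match osmolality and temperature, and film at the same short delay after dilution, since motility fades quickly. Compare frequency, asymmetry and motile fraction within males, treating each male as one replicate.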